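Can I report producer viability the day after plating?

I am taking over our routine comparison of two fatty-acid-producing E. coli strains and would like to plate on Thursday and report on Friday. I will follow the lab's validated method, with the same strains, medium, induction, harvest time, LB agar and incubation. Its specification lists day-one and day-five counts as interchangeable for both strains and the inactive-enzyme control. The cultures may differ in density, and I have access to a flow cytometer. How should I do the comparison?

The standard approach is to count after one night at 37°C, and its weakness is that it misses any colonies that show up afterwards. For some E. coli fatty acid producers, new ones have been reported to appear for about five days once the plates are moved to room temperature. With an unfamiliar producer, you would keep counting until the total stopped changing before saying anything about viability.

Your method already answers that concern. It says that the first-day and fifth-day counts agree for every strain you are using, and you are keeping the culture and plating conditions the same. The long delay does not affect every producer, and waiting would add practically nothing here. A new enzyme or different conditions would call for a fresh check, but you have neither.

1. Harvest independent replicate cultures of both producers and the control at the specified time, and mix each sample well.

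2. Prepare tenfold dilutions, changing tips between tubes. Spread 0.1 mL from three neighbouring dilutions in duplicate, and spread diluent alone on another plate to detect contamination.

3. Run the same samples through the cytometer on Thursday. Subtract the buffer background and correct for dilution to obtain cell events per mL of culture.

4. Incubate the plates at 37°C for the overnight period given in your method.

5. On Friday, confirm that the blank is clear and count plates bearing 30 to 300 colonies. CFU per mL is the mean count times the fold dilution, divided by 0.1 mL.

6. Divide CFU per mL by events per mL for each culture. This gives colonies per cell, so a denser culture does not look healthier merely because it holds more cells.

7. Compare the producers with each other and with the control, showing the spread among replicates.

Use the overnight counts and send your report on Friday.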